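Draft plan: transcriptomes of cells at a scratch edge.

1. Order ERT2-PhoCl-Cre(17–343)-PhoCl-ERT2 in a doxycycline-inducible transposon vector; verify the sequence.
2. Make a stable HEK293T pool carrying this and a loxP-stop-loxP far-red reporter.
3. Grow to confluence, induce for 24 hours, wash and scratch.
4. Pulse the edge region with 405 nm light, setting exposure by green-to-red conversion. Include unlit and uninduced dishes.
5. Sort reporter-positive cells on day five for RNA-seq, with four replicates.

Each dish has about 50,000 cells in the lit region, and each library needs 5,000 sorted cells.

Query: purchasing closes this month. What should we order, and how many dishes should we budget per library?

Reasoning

On paper, one dish suffices, since 5,000 cells is only a tenth of the lit region. The expectation is that violet light cleaves PhoCl, frees Cre and permanently marks the edge. What if the cells turn red but hardly any useful ones reach the tube?

Red fluorescence reports photoconversion, whereas recombination needs the fragments to dissociate. That step is incomplete, and this construct must shed an ERT2 from both ends. Enough freed Cre must then assemble on a chromosomal reporter, from a protein supply that dwindles after washout. Good conversion could therefore accompany poor marking. At one percent net yield, each library would need ten dishes.

Would more dishes rescue it? Only if background were tiny. The whole dish is induced, and ERT2 restraint is imperfect. Among two million unlit cells, one percent leak gives 20,000 false positives, which could swamp the real ones. Unlit and uninduced controls would measure that without removing it, and sequencing the plasmid addresses neither problem. I cannot predict the actual rates, but I would not stake the last purchase on them.

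Timing also matters. By day five, a HEK293T scratch will probably have closed, so I would be profiling descendants of former edge cells. The stated aim needs only a positional mark that can be sorted promptly, and photoconversion supplies that directly.

I would order H2B-Dendra2 in a constitutive transposon vector, with transposase, in place of the Cre system. I would convert the edge at the wound stage of interest and sort red cells within a couple of hours. Assuming half are clearly marked and half of those are recovered, a dish gives about 12,500 cells. I am fairly confident that two dishes per library, eight for four replicates, is enough. I would pilot one dish for yield, and prepare equally illuminated cells far from a scratch as the comparison, budgeting eight more dishes for those.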